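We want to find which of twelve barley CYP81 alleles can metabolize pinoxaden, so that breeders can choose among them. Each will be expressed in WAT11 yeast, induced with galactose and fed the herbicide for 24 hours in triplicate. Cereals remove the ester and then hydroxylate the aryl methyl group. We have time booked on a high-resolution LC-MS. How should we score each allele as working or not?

Start from the fact that your first product will spend many hours among living cells. A compound that can react again need not accumulate, and if a later step is irreversible, it can empty every pool before it.

Your first product is a primary alcohol. It interconverts with the aldehyde, but the step to the carboxylic acid is effectively one-way, so yeast reductases can't be trusted to preserve it. The P450 or host dehydrogenases probably carry the oxidation on. Score by the plant's metabolite, and you could discard your useful alleles.

With CYP81s and pinoxaden at 24 hours, expect the acid, possibly with no detectable alcohol. Analyze the medium for [M+H]+ 347.160, and also extract 333.181 for the alcohol and 331.165 for the aldehyde. Peaks will be small. Count an allele as working if the acid exceeds empty-vector background and is confirmed by fragmentation or a standard.

Feed tralkoxydim separately to show that each enzyme functions, but remember that cultures can oxidize an easy substrate and still miss activity toward another. Microsomes miss activities too, so retest your negatives in them, and call an allele inactive only if both assays fail.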